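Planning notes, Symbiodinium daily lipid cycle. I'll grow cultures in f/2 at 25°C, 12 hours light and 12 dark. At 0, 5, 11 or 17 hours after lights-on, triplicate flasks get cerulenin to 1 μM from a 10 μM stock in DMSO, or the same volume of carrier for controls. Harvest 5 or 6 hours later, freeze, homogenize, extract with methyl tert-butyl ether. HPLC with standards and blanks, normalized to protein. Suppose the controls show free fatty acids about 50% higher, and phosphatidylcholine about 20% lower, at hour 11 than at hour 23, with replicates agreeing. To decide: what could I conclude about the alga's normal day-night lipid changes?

Let's first work out what our controls receive. Going from a 10 μM stock to 1 μM is a tenfold dilution, so every flask, controls included, contains 10% DMSO. That is about 1.4 M, roughly a hundred times a usual 0.1% carrier dose and in the range used for cryopreservation. Over five or six hours at 25°C, we should expect osmotic shock, disturbed membranes and impaired photosynthesis. Injured cells break down phospholipids and release fatty acids, so the solvent could readily produce changes as large as ours, in just these directions.

Would that cancel because both time points get the same dose? Our hour 11 sample sat in DMSO from hour 5, entirely in the light. Our hour 23 sample sat in it from hour 17, entirely in darkness. Illuminating damaged photosynthetic membranes adds oxidative stress, so we have good reason to expect unequal injury. Normalizing to protein won't fix that, particularly if cells leak, and agreeing replicates only tell us that the response is reproducible.

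So we can't conclude anything reliable about the normal day-night cycle from these controls. A natural rhythm may contribute, but we can't separate it from light-dependent solvent damage. We should make a 1 to 10 mM cerulenin stock, giving 0.1% to 0.01% DMSO, and harvest untreated flasks alongside carrier controls at each time, checking cell integrity and photosynthetic yield. The untreated flasks will then tell us the normal lipid pattern.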